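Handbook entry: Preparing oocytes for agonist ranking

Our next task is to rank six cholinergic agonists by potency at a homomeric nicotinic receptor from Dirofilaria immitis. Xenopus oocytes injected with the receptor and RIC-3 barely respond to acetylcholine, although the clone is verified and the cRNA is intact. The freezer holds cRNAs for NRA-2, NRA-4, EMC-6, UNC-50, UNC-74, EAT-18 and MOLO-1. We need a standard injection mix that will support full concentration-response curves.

Choose the mix by adding one accessory protein at a time to receptor plus RIC-3. Helpers that work separately can shrink or abolish the current when pooled.

1. Inject the baseline and three groups that add NRA-2, NRA-4 or EMC-6, the likeliest helpers. Use 12.5 ng of each cRNA in 50 nL. Include a proven related receptor to expose poor oocytes.
2. Test 12 to 15 oocytes per group with 100 µM acetylcholine, because rescue may give only variable tens of nanoamperes.
3. Compare groups on the same day, through at least day three, because expression builds slowly.
4. Confirm the winner in another batch, since this guidance rests mainly on one receptor.
5. Add further helpers individually, keeping a combination only if it beats the best single addition. Even the supposed partners NRA-2 and NRA-4 can do worse together.
6. If currents cannot support curves, substitute a well-expressing relative's large intracellular loop and rescreen. This can shift EC50 values about twofold, so compare the reciprocal chimera with that relative and report potencies as approximate.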